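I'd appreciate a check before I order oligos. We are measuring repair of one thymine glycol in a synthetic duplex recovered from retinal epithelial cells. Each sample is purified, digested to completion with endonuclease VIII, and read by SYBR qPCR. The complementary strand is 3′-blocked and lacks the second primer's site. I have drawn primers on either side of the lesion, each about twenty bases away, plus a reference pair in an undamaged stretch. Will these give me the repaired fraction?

Yes, order them as drawn. Primer placement becomes delicate when thymine glycol is still sitting in a continuous template, because polymerase sometimes gets through it. That is when you would use non-proofreading Taq with a primer ending one base past the lesion. Your endonuclease VIII step removes the lesion and cuts the strand there. Unrepaired strands therefore reach the PCR in two pieces, leaving nothing to read through, while repaired strands remain whole. Ordinary flanking primers distinguish these well.

Take undamaged duplex and damaged duplex that never entered cells through the same purification and digestion. Check with a dilution series that both amplicons come close to doubling each cycle.

Next, calculate ΔCt = Ct(flanking) − Ct(reference) for every tube, and subtract the undamaged control's ΔCt to obtain ΔΔCt. The intact fraction is f = 2^(−ΔΔCt). Calling the damaged control's value b, your repaired fraction is (f − b)/(1 − b).

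Include a few known mixtures to confirm that you can resolve the levels you expect. The answer will describe the recovered synthetic DNA, and may not reflect repair in chromatin.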